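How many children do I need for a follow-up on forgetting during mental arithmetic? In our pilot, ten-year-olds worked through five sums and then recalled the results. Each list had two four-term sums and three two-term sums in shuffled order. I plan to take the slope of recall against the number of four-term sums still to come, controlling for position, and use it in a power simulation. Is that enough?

Correct that slope first, or you may badly misjudge your sample size. Children remember a multi-step sum's own answer less well. With your fixed mix, those answers have fewer long sums after them, which flattens or reverses the apparent forgetting.

Fit logit(recall) = child intercept + categorical position + b × own sum is long + d × later long sums, adding session if you retested. Simulate using both b and d, allowing for their uncertainty. In the follow-up, choose each sum's length independently, because a fixed mix cannot also separate the effect of earlier sums.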